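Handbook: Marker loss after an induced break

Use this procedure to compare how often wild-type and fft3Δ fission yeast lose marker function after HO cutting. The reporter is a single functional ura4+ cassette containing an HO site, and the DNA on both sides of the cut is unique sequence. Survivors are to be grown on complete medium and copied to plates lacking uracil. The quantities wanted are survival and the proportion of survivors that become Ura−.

This break has no repeats on either side, so single-strand annealing (SSA) has nothing to anneal. That settles a concern with fft3Δ. In the repeat-based reporter that loses his3+ and rebuilds LEU2, most or all of the mutant's double-negative colonies carry the SSA product, and a sample must be sequenced before pathways are assigned. A Ura− colony from the present construct cannot be a concealed SSA product, so ordinary replica scoring applies.

1. Grow at least three independent cultures per strain with HO repressed. Separate cultures reveal variation, including any early spontaneous marker loss.

2. Divide each culture and induce HO in one half. The other half supplies the plating efficiency and the background of Ura− cells.

3. Spread known numbers of cells from both halves on complete medium, at dilutions that give separate colonies. Survivors must be able to grow whether or not they retain the marker.

4. Incubate at 30°C until the small colonies can be counted. Stopping early would favor the faster-growing strain.

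5. Calculate survival as colonies per cell plated with induction divided by colonies per cell plated without it. This allows for each strain's baseline viability.

6. Replicate onto medium lacking uracil and then onto complete medium. Score a colony as Ura− when it grows only on the complete copy, which shows that cells were transferred.

7. Divide Ura− colonies by all colonies scored, and give the uninduced frequency alongside. Readers can then see how much loss occurs without induction.

8. Keep survival and marker loss in separate columns, because a strain can differ in one without differing in the other.

Report the Ura− frequency directly from the plates. No sequencing for hidden SSA and no correction to the counts is needed.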